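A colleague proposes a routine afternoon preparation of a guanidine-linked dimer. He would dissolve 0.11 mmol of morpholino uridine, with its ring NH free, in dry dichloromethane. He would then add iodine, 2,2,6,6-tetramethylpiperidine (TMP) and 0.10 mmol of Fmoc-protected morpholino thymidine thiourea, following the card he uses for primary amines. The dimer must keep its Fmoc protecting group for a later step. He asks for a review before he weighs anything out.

Replace TMP with a large excess of N-ethylmorpholine. Despite its bulk, TMP reacts with this activated thiourea in dichloromethane, and in the uridine coupling its adducts become the major side products, lowering the guanidine yield. N-ethylmorpholine has no NH to compete, and the excess raises the yield while preserving Fmoc.

He should add 0.12 mmol of iodine to the amine, then 1–2 mmol of N-ethylmorpholine, and finally the thiourea. These amounts are provisional, so he should try 5, 10 and 20 equivalents of base on small portions and adopt the loading where the yield levels off.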